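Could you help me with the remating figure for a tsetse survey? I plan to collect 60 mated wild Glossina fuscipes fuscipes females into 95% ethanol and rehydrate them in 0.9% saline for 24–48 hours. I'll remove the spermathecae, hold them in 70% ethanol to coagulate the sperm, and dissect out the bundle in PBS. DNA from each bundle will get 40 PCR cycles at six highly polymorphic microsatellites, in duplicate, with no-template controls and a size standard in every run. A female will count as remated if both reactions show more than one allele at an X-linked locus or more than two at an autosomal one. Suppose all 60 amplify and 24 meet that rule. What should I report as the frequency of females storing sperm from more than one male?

Counting alleles is most dependable on clean DNA from a fixed number of contributors, and coagulating stored sperm in ethanol is a technique familiar from mosquitoes. It relies on the sperm forming a mass that separates from female tissue, and on each male contributing at most one X-linked and two autosomal alleles. Tsetse suit both requirements. Their sperm sits in a cuticle-lined capsule, with the maternal cells outside it, and a normal male carries one X.

The main way to overcount is maternal carryover, since 40 cycles can amplify a little female DNA, and duplicates from one extract would share it. However, her alleles must compete with those of the many sperm in a well-filled spermatheca. To distort the figure much, carryover would need to give scorable peaks in several of your 24 positives. That is unlikely with cleanly freed bundles and a lysis that opens sperm heads, such as proteinase K with DTT. Genotyping a leg from each positive female would settle doubtful calls, because the extra alleles would consistently be hers.

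The opposite risk is missing a second male. Two unrelated males will rarely escape your rule at all six highly polymorphic loci, so allele sharing should cost little. A male who supplied only a few percent of the sperm could be lost in stutter or drop out of one reaction. That makes your rule somewhat conservative, but it does not undermine the positives.

I would report that 24 of 60 mated females, or 40% (95% confidence interval roughly 29–53%), stored detectable sperm from more than one male. Describe this as a conservative estimate, since very small contributions can be missed and matings that left no stored sperm are invisible.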